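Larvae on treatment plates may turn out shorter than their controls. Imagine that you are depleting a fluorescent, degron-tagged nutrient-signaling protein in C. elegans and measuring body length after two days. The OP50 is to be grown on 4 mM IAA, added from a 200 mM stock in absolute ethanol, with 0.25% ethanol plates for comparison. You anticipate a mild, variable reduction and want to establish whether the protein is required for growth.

Most people would first add more auxin or replace IAA with naphthaleneacetic acid (NAA) in ethanol. Neither move separates protein loss from underfeeding. Around 4 mM, both ethanol-dissolved auxins give poorer OP50 lawns than water-dissolved K-NAA, the potassium salt of NAA, and hungry larvae are small too.

Change the plates first. The most promising starting point is 1 mM K-NAA. Keep a 250 mM aqueous stock at 4°C and mix 4 mL into each liter of agar at about 50°C. Unsupplemented agar serves as the control.

Next, correct the IAA control. Its ethanol percentage should equal the stock's percentage times the dilution fraction. Here that is 100% × 4/200, or 2%, at 4 mM, and 0.5% at 1 mM.

Then measure length in a pilot covering both auxins and their controls, using tagged and untagged larvae. Shortening in untagged animals cannot come from degrading the tagged protein. Do not dismiss the phenotype merely because it vanishes on K-NAA, however. The two compounds can give different phenotypes for reasons that are unknown, and neither is best for every target.

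Verify depletion by imaging the relevant cells at 0, 30, 60 and 120 minutes, expressing background-corrected fluorescence as a fraction of the untreated mean. Also image untreated animals with and without the auxin receptor. Its presence alone may have no visible effect or may cost nearly half the protein, and up to about 70% with mIAA7, leaving your baseline already depleted.

If the phenotype requires high-dose IAA, compare plain, ethanol-only and IAA plates after identical seeding. Equal portions of concentrated bacteria are the first thing to try for unequal lawns. IAA is a sound choice when it shows the defect more clearly and food is equal.

Otherwise, proceed on 1 mM K-NAA, reserving 4 mM, or 16 mL of stock per liter, for inadequate depletion.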